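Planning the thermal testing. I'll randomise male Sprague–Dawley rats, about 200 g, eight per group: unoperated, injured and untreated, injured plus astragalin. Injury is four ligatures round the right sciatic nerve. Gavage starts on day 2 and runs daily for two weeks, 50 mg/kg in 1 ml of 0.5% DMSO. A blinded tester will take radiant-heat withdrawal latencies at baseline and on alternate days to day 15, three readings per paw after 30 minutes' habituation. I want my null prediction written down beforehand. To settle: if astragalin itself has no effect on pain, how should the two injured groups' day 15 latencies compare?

Both injured groups get the same ligatures, so both should develop heat hyperalgesia in the right hind paw. This normally appears within the first week and is still well established at two weeks. Any spontaneous recovery, or familiarity with the apparatus, will be shared.

With inactive astragalin, the treated rats would effectively be receiving vehicle, which the untreated rats don't get. DMSO can be analgesic and anti-inflammatory, so could it lengthen their latencies? One millilitre at 0.5% contains 5 µl, or about 5.5 mg, which is roughly 28 mg/kg per day in a 200 g rat. Systemic analgesia from DMSO generally takes doses on the order of grams per kilogram, tens of times higher or more. It is also cleared well enough that daily dosing won't build up to that range. This much solvent by mouth shouldn't measurably relieve the hyperalgesia from a constricted nerve.

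I'll average the three readings for each paw and compare right-paw values with the rat as the unit, eight per group. The means won't match exactly, because animals and ligature tightness vary, but randomisation and blinding give that scatter no preferred direction.

Null prediction: on day 15, the astragalin and untreated injured groups should have about the same right-paw withdrawal latency, within sampling error, and both should withdraw clearly sooner than the unoperated rats.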